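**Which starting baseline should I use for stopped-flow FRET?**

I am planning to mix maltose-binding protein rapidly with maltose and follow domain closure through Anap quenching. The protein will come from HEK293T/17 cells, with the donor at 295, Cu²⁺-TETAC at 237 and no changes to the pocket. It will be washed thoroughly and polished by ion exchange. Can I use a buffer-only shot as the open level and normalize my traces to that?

**Best answer:** You can once you have shown that maltose moves the signal. That preparation can read closed before it meets any added sugar, and then ignore maltose altogether. You might mistake the flat trace for closure within the dead time. Something from the cells probably remains bound, although this is unproven. Maltose's micromolar affinity says nothing about how easily another ligand washes away.

Start with an equilibrium measurement, with and without saturating maltose. In each condition, find the fraction of fluorescence remaining after adding acceptor, divide it by the same fraction for a cysteine-free control, and subtract the result from one to get E. Then use r = R₀(1/E − 1)^(1/6), with R₀ the Förster distance. Quenching should rise, and the distance should shrink by about 8 Å or somewhat less. If so, your baseline is good.

If the protein sits at the closed value throughout, make W340A, which reads open without sugar. Report its rates as the mutant's own. Normalize between buffer alone and 10 mM maltose after mixing, which means loading 20 mM for a 1:1 shot.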